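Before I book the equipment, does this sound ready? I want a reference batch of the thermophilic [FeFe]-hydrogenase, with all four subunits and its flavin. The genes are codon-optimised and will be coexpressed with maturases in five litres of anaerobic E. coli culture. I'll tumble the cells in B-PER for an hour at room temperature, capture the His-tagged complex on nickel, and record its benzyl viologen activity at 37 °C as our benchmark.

With a thermophile's genes, people usually ask about rare codons, and your optimisation deals with those.

My concern is that you will set a standard using an extraction with nothing to compare it against. When handling strips away function but leaves protein recoverable, the preparation looks normal, and whatever activity remains gets accepted as full activity. Here the B-PER step would set your benchmark far too low, and equally damaged batches would pass against it from then on.

This complex comes through detergent lysis purifiable but barely active. Sonicating it with dithiothreitol (DTT) and flavin mononucleotide (FMN) can raise the figure more than 40-fold. Detergent injury, oxidation and cofactor loss are all still candidate explanations, so book the sonicator and make up the matching buffer too.

Resuspend in 50 mL of 50 mM Tris-HCl at pH 7.5, 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN, adding lysozyme and DNase I. If you picked B-PER to avoid aeration, nitrogen-saturated buffers and argon flushing are enough to bring active enzyme through. Run 5-second pulses with equal rests at 20% amplitude for 40 minutes, staying under 10 °C. Spin in sealed tubes at 20,000 × g for 20 minutes at 4 °C, load straight away, and take your benchmark from that eluate.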